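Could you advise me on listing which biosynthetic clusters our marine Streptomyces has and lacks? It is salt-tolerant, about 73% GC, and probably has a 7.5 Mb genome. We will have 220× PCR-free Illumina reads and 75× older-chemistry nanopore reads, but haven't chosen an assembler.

Saying what it lacks assumes that every sequence can reach your final list. Wherever recovery is selective, some never do. Species-specific probes, for instance, can overlook malaria parasites that a broader probe reveals, possibly because folded RNA blocks access.

Your narrow probe would be the short-read graph underlying Unicycler or hybrid SPAdes. At your GC content it can omit entire clusters, probably through library bias, and neither depth nor added long reads guarantees their return.

Some laboratories get nearly complete hybrids at up to 68% GC, so test your own strain. Run Canu on the long reads alone, then Pilon with the short reads, because uncorrected indels spoil gene prediction. Build a hybrid too, and match clusters by nucleotide alignment. Reserve "absent" for those missing from both the long-read assembly and the raw long reads.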